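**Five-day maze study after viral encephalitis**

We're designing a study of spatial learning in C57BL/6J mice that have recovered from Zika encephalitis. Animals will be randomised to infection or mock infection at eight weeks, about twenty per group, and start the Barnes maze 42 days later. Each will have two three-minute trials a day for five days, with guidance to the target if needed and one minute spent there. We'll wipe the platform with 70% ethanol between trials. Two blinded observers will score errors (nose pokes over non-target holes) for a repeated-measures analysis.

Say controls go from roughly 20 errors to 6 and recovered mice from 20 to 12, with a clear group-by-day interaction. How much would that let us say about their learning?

I'm looking at two groups that start together, with one shedding about fourteen errors and the other eight. The interaction tests that difference in improvement, so the question is whether something besides learning could plausibly produce it.

My first thought is lingering motor trouble after encephalitis. But I'm counting wrong holes, which depends much less on speed than latency does. A slow mouse that knows the target still makes few errors, and one too slow to finish would tend to visit fewer holes in three minutes. Hyperactivity could add pokes, but I'd expect that to show on day one as well. To explain this result, a movement difference would have to leave initial exploration unchanged and then double the errors by day five. Six weeks after infection, with matched starting scores, that seems unlikely. Speed and distance from the trial videos would give an easy confirmation.

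I also wonder what kind of learning improves the score. Mice can cut errors by searching neighbouring holes systematically, without remembering the location. However, on a typical twenty-hole maze, serial searching from a random starting hole averages roughly ten errors, so controls reaching six suggests some knowledge of where to go. Wiping the platform makes scent trails a poor explanation. Strategy could account for part of the gap, but failing to adopt an efficient spatial search is itself a learning deficit.

I'd conclude that recovered mice do learn, but acquire this spatial task less effectively than controls, showing a deficit that persists six weeks after infection. The design supports that claim as it stands. It wouldn't establish a hippocampal mechanism, permanent impairment or poor long-term retention. Search-path classification and a probe trial would help if you wanted to make a narrower claim about memory for place.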